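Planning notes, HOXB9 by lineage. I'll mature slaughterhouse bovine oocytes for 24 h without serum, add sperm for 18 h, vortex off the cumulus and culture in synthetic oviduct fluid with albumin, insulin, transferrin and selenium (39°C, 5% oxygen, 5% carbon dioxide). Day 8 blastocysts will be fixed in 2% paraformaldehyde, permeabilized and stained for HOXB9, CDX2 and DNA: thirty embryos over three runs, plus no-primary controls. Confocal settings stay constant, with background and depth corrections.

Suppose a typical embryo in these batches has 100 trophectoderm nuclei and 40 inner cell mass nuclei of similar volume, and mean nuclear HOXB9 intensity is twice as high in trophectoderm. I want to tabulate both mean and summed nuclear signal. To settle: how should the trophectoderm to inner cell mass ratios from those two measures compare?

Mean intensity is signal per unit nuclear volume, so it tracks concentration and is independent of cell number. Summed signal is mean intensity multiplied by nuclear volume and number of nuclei, so it tracks the total nuclear amount in a lineage. With similar volumes, the two ratios differ only by the cell number ratio, 100/40 = 2.5.

Could a week in artificial medium give a HOXB9 pattern unlike that in the cow? Possibly, but both measures come from the same nuclei, and the twofold difference is already specified for these cultured embryos. It would matter for extrapolating to embryos in vivo and has no effect on this comparison.

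Setting one inner cell mass nucleus to 1 unit, the mean ratio is **2:1** and the summed ratio is (100 × 2)/(40 × 1) = **5:1**. Trophectoderm thus holds about 83% of the nuclear signal in 71% of the nuclei. I'll tabulate both ratios per embryo with nuclear counts beside them, using the mean to compare levels per nucleus.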